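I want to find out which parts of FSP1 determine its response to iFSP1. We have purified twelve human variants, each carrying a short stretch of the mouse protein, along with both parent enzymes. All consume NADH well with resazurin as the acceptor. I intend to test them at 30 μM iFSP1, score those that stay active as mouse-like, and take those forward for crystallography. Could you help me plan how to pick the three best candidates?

Change the screening dose first, or you may discard truly mouse-like variants as sensitive. Despite its human specificity in cells, iFSP1 inhibits both purified parents, with IC50 values near 0.33 μM for human and 13 μM for mouse. Even the mouse parent should lose about 70% of its activity at 30 μM.

These figures have a single source, so titrate both parents under your conditions. Screen at the geometric mean of their IC50 values, probably near 2 μM. Then titrate the variants that retain most activity, and crystallize the three that shift furthest toward the mouse curve.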